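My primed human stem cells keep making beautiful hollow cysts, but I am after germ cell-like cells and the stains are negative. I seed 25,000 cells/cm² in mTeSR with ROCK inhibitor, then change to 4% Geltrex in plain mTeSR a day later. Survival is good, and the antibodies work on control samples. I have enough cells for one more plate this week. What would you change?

Most people would try more cells or a thicker gel bed, but neither overcomes a late overlay. Matrix added after a day produces epiblast-like or amniotic cysts, whereas early matrix lets germ cell-like cells arise beside amnion-like ones.

On this plate, add the 4% Geltrex about 2 hours after seeding, keeping 10 µM Y-27632 in it. Remove the inhibitor 24 hours after seeding and refresh the overlay daily. Co-stain TFAP2C, SOX17 and NANOG on day 3. The ideal interval is uncertain, so reserve wells for 12 and 24 hours too.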